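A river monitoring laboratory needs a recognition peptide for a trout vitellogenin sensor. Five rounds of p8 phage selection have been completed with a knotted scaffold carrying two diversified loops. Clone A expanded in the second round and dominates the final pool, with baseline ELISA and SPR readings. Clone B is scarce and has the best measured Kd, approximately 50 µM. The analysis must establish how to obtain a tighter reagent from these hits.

1. We will develop both clones, listing A as a provisional parent with unconfirmed binding. Choosing B alone would assume that the assays detect everything panning can enrich. Multivalent phage can be selected through much weaker interactions, and the weaker starter may improve further. No later step can recover a parent discarded here.

2. We will vary the input of A phage to find a workable signal, then add peptide B. A reduction would suggest that their sites overlap. An unchanged signal would leave a separate site possible.

3. We will map A without needing its Kd, using a pool in which each variant has one non-cysteine position encoded by NNK. All loops will be covered. Sequencing before and after two selection rounds will give residue frequencies F0 and F1. Increases will be scored as (F1−F0)/(1−F0), and decreases as (F1−F0)/F0.

4. We will read conserved residues as possible binding or folding requirements, and preferences outside the diversified loops as possible new contacts. Little evidence exists on how often clones like A succeed, and it may simply propagate well. We will therefore repeat the panning without vitellogenin and stop work on A if recovery and preferences match.

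5. We will hold the two selected loops constant and completely randomize each remaining loop in its own library. These libraries will use p8, since removing avidity now could lose useful variants.

6. We will test around ten improved clones on monovalent p3, retaining those whose ELISA exceeds twice background. Their next libraries will combine full randomization of promising secondary loops with 70:10:10:10 nucleotide doping of the original loops, mutating about half those residues. If p3 gives no signal, we will remain on p8 or switch parents.

7. We will choose the sensor reagent by SPR on several folded synthetic descendants, since ELISA cannot reliably rank their affinities.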